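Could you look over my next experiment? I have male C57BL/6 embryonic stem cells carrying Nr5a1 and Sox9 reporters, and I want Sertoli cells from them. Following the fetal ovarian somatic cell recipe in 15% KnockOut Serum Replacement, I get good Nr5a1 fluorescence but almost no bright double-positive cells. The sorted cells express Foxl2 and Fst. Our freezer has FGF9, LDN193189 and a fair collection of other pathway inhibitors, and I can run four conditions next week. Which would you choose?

Build the experiment around WNT inhibition with IWR1, since the unaltered recipe steers even male cells toward an ovarian identity.

Leave everything before day 4 in place, including the CHIR99021 that induces Nr5a1. On day 4, give all four groups 20 ng/mL BMP4 and 2 ng/mL FGF9. Add 20 μM IWR1 to your main group and vehicle to your control, both grown in 10% serum replacement, which is reportedly better. Use the third group for 20 μM IWR1 in your present 15%, which also works. The fourth can explore 10 μM IWR1 in 10%, because nobody has established the lowest effective dose.

Leave the LDN193189 in the freezer. BMP is pro-ovarian in the embryo, but here it is part of gonadal induction, and working Sertoli-like cells arise in its presence. Inhibiting it would be an untested change. Even 100 ng/mL FGF9 won't stand in for IWR1.

At about day 8, collect the Nr5a1-high, Sox9-high, PDGFRα-negative population, which should be nearly absent with vehicle. Confirm that the cells stain for AMH and lack PAX8.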